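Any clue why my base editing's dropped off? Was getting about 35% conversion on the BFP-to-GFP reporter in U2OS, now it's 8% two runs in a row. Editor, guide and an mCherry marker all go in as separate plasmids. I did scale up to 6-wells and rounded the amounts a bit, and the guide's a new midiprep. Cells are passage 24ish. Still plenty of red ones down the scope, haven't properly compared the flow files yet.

My best bet is the new guide midiprep, with the scale-up a close second. Red cells only show that the marker got in, so they won't reveal a bad guide prep or too little editor.

Open the old and new flow files first, and compare the mCherry percentage, its brightness and conversion at matched brightness. Fewer or dimmer red cells with the same conversion point to delivery. Less conversion in equally red cells points to the guide or plasmid ratio. Check that untransfected cells are still as blue, too, since reporter silencing would lower the apparent editing.

Run the midiprep on a gel, measure it by Qubit if you can, and sequence it. RNA can inflate a NanoDrop reading, and a wrong or mixed colony is easily picked. If it's off, re-prep from a verified colony with an endotoxin-free kit.

For the 6-wells, restore your exact ratios and scale cells, DNA and reagent by area, about fivefold from 24-wells or 2.5-fold from 12-wells. That usually means around 2.5 µg total DNA at 70 to 80% confluence.

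Next run, compare old and new guide preps in both plate formats, reading on your usual day. If the old prep is gone, use a fresh verified one. Passage 24 alone wouldn't worry me, but if everything stays low, test for mycoplasma and thaw an earlier vial.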